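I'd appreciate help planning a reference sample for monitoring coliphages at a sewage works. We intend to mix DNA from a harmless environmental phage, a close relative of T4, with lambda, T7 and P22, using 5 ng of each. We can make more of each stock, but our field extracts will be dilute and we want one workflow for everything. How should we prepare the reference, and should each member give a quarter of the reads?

Most people would balance the stocks by Qubit and boost the DNA with multiple displacement amplification. That could practically remove your isolate. T4's share after this amplification is a hundred to several hundred times smaller than with single-stranded ligation, and shortening the reaction to thirty minutes doesn't rescue it. With ligation, T4 instead reaches about two to three and a half times its nominal share.

Those effects are known for T4, with its glucosylated, hydroxymethylated cytosines. Your relative may be modified differently, so I would start as follows.

1. Adopt single-stranded ligation for the reference and the field extracts. Nextera recovers less T4 and undercounts single-stranded genomes about thirtyfold.

2. Choose either SSLR or xGen and stay with it. They can give very different abundances for some phages in fecal samples, which is a reason for care with sewage too.

3. Put the isolate's DNA and lambda through the same RNase digestion and cleanup, keeping both concentrated enough for reliable absorbance readings.

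4. Measure both by NanoDrop and Qubit, and work out NanoDrop divided by Qubit for each. If the isolate's value is clearly higher, divide it by lambda's to get k. Otherwise, leave k at 1. Values of 2.4 and 1.2, for instance, would make k equal to 2.

5. Mix by Qubit as you intended. Mixing by NanoDrop offers no assurance of equal reads.

6. Multiply the isolate's mass by k, leave the others unchanged, and divide each by the total. In my example, the isolate gets 10/25, or 40%, and the others get 20% each. Allow for this first approximation being out by twofold.

7. Sequence the reference, compare the isolate's share with that prediction, and confirm that the other three are about level.

If those three agree and the isolate is high by roughly the forecast amount, accept the library and use that profile as your baseline.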